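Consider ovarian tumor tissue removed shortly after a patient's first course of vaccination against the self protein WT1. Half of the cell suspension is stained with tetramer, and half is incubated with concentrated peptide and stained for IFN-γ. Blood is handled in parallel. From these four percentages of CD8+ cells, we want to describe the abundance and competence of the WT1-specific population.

Let N be the true specific frequency, p the probability that a specific cell stains with tetramer, and q the probability that it crosses the IFN-γ threshold. After background subtraction, the measured frequencies are T = Np and G = Nq.

The tempting functional fraction is then G/T = q/p, which equals q only when p is one. Sparse or low-affinity receptors reduce p. Meanwhile, q can stay comparatively high in recently primed cells, because saturating peptide pushes even impaired cells over the threshold. Whenever p falls below q, the supposed fraction exceeds one.

What we can calculate is relative detection, T/G = p/q. Finding it below one in tumor and around one in blood suggests staining failure in the tumor. N cancels and remains unknown.

Because q ignores response strength, competence needs other measurements. Titrate peptide tenfold, confirm a plateau, and compare G(dose)/G(top dose) across tissues, along with cytokine intensity and CD107a among responders.

The algebra does not guarantee that p is smaller. Evidence comes from one mouse setting, so test each patient's paired samples.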